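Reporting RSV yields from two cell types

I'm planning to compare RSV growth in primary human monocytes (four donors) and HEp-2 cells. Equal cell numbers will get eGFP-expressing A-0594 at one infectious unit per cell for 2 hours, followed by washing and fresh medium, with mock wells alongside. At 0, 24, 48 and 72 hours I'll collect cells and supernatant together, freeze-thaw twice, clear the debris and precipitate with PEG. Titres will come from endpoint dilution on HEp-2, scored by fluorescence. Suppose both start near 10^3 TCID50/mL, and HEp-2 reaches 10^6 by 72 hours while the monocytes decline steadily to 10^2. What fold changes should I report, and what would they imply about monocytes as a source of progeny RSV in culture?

A virion added to HEp-2 cells enters a permissive host, and its progeny spread through the culture over three days. In a monocyte well, it may enter and stall, be degraded, or remain outside and lose infectivity at 37°C. Since the residual inoculum is decaying throughout, a little new virus could be hidden within a falling titre. Production remotely comparable to that in HEp-2 could not.

At harvest, the fragile particles lose further infectivity during freezing, thawing and precipitation. All samples receive the same treatment, so these losses should largely cancel in the ratios. Collecting cells with the supernatant also captures progeny that remain cell-associated.

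The eGFP gene adds a transcription unit and might slow replication modestly. To change the conclusion, it would have to abolish substantial growth specifically in monocytes while permitting thousandfold growth in HEp-2. That is unlikely for a reporter that leaves the entry proteins and interferon antagonists in place.

The results to report are a 1,000-fold increase in HEp-2 (+3 log10) and a tenfold decrease in monocytes (−1 log10), each relative to its own post-wash baseline, giving a 10,000-fold difference at 72 hours. Monocytes show no net amplification and are a negligible source of infectious progeny under these conditions, consistent with abortive or very inefficient infection. A claim of strictly zero production would go beyond these data, and a cell-free decay curve would help to assess any trace output.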